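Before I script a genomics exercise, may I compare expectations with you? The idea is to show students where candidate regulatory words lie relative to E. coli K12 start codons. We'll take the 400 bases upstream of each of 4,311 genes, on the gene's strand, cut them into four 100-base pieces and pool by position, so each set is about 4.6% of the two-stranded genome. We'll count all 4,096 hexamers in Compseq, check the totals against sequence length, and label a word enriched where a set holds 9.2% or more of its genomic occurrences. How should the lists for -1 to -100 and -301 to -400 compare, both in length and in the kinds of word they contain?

Let's put numbers on the threshold. Each set holds about 431,000 bases, so an average hexamer appears roughly 100 times and needs about 200 to qualify. Chance will essentially never do that. Counting pieces separately gives 95 windows per 100 bases, which makes our cutoff only slightly stricter than twofold.

Rare words are more vulnerable. Hexamers containing CTAG are scarce in E. coli, and some will have only a few expected occurrences per set. A handful could pass by chance, so we should print counts beside percentages, but they won't overturn the comparison.

Then we ask what DNA each window samples. The nearest is rich in intergenic sequence, ribosome binding sites and promoters. Because genes are tightly packed, the window at -301 to -400 usually lies within a neighbouring gene and resembles our mostly coding genomic background. Composition therefore matters: raising AT content from 49% to roughly 57% would, on a simple independent-base estimate, more than double an all-AT hexamer. Some proximal words will qualify without being specific regulatory signals.

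We should expect a much longer list for -1 to -100, roughly dozens to a couple of hundred words. It should contain Shine-Dalgarno variants such as AAGGAG, TAAGGA and AGGAGG, plus many AT-rich words, some resembling promoter elements. The -301 to -400 list should be nearly empty, with any entries mostly rare or repeat-associated words. The exercise should show the contrast well, provided students treat the words as candidates.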